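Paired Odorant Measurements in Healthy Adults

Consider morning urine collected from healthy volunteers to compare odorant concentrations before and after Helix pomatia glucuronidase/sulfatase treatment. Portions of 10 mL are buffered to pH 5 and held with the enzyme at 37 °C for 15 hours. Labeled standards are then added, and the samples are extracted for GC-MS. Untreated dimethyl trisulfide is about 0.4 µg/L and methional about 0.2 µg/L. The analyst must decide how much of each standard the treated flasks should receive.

Size each spike by the increase that treatment actually produces. Inspection of functional groups suggests that these compounds should hardly change, yet dimethyl trisulfide typically rises some fifteenfold and methional some tenfold. Multiplying untreated concentration, urine volume and this factor gives 60 ng and 20 ng, respectively. Omitting the factor gives 4 ng and 2 ng, placing both above a calibration that ends at five parts analyte to one part standard. Because the factors are only loosely established, check several individual urines and correct the spikes toward parity.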